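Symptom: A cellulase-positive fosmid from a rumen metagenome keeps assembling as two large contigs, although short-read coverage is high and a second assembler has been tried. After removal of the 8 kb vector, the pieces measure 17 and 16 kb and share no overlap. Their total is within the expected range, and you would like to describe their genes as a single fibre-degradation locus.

Possible cause: Besides an ordinary gap, consider two inserts alternating with two complete vectors in one molecule. Short reads collapse the copies, and trimming erases the clue. At 49 kb, this construct would still fit a phage head.

Action: Sequence a restreaked clone with long reads, keeping the vector, and require reads anchored in unique DNA on both sides of each backbone. Confirm with an enzyme cutting once per backbone and nowhere else, which releases two fragments from a double construct. Claim neither one locus nor one source organism unless the contigs join without vector.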